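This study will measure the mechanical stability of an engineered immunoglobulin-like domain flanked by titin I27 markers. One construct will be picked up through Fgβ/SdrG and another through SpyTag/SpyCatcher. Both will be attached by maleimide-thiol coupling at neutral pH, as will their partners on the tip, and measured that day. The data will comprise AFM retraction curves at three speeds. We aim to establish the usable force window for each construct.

The anchors share a chemistry but will differ in loading history. Reversible cycling allows force-assisted ring hydrolysis to strengthen maleimide adducts, whereas covalent tethers meet their only pull largely ring-closed. We therefore anticipate a lower ceiling with SpyTag/SpyCatcher, despite its covalent bond.

Each window will be estimated separately from fingerprint-verified single tethers, using median and upper-percentile detachment forces at matched loading rates. Because the mechanism remains an inference, we will also measure the covalent construct with both anchors pre-hydrolyzed. An upward shift will be taken as support for anchor-limited failure.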